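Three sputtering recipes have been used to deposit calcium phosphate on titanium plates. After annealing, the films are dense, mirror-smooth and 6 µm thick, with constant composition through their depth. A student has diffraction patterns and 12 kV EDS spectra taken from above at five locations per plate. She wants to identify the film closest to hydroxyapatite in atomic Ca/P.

The calculation follows from where the X-rays originate. At 12 kV, electrons excite roughly the upper 1–1.5 µm of dense apatite. Software converts the escaping X-rays to concentrations by assuming that this volume is homogeneous and lies under a flat surface.

Those assumptions can fail on rough, layered anodized coatings. The beam may blend layers, and uneven features may alter absorption. Such coatings can read high enough to be misranked, which is the reason to analyze them in polished cross-section.

Here, 6 µm is at least four times the sampling depth, so the beam stays inside the film. The smooth surface gives the expected escape paths, and the constant composition makes the sampled volume representative. Both assumptions hold, and the existing spectra can be used without cutting.

For each location, she should calculate R = calcium atomic percent / phosphorus atomic percent. She then reports the mean and standard deviation for each plate and ranks the films by |mean R − 1.67|. Because different phases can average to the same ratio, she should confirm hydroxyapatite in the diffraction patterns.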